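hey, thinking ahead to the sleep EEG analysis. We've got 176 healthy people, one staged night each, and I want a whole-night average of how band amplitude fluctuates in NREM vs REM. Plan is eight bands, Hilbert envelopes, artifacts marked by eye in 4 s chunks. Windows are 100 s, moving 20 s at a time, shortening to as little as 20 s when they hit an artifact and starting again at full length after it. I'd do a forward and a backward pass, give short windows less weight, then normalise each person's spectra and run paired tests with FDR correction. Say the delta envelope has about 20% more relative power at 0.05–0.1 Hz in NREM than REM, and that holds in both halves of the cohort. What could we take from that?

My first thought is whether artifact rejection leaves a skewed sample of the night. If I insisted on 100 clean seconds, I'd lose a lot of restless sleep. Here, though, windows shrink to 20 s and run in both directions, so clean data on either side of an artifact are mostly recovered. Only stretches under 20 s are lost outright, with some downweighting of other short ones. To create a 20% difference, those stretches would need to be both plentiful and very different, which seems unlikely in healthy sleepers.

Then I wonder about the short windows themselves. A 20 s window has roughly 0.05 Hz resolution and holds only one or two of the cycles of interest, so it smears power around that band. If REM had many more short windows, that could bias the comparison. But they get less weight, and full windows, with five to ten cycles each, should dominate. I'd expect a small effect, easily confirmed by rerunning with only full windows.

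Normalisation mainly affects the wording. A larger share at 0.05–0.1 Hz can partly reflect a smaller share elsewhere, so I wouldn't translate it into 20% more absolute fluctuation. It does remove the overall scale difference from NREM's much larger delta, provided each stage's spectrum is normalised separately.

I'd take the result as a real, internally replicated stage difference: averaged over the night, a greater share of delta amplitude fluctuation occurs at periods of 10–20 s in NREM than in REM, by about a fifth. That fits the familiar clustering of slow waves and K-complexes in NREM. It wouldn't by itself identify a mechanism or a distinct oscillator, but it answers your descriptive question, and I'd go ahead as planned.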